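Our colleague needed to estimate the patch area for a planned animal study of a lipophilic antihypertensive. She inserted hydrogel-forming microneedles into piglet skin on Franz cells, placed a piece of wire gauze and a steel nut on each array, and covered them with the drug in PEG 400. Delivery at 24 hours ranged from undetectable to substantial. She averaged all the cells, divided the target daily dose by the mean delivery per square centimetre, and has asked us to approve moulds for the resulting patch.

The mould order should wait, because her mean probably mixes working arrays with arrays that came out. Gauze under a nut is free to shift, and needles that leave the skin lose the water they need to swell. Those cells deliver nothing. If half the cells failed this way, the calculated patch would be about twice the necessary size.

Simply deleting the zeros would leave any partly lifted arrays in the average, so she should repeat the measurement with a fixed restraint. She should mount the skin below a 0.5 mm steel spacer, back it with dental wax and press the array in for 30 seconds. A rigid open grid goes over the spacer, followed by the donor chamber, and the whole stack is clamped to the receiver. About 1 mL of formulation is added afterwards.

Support for that spacer thickness is slight, so she should first try it with her own backing. Once dismantling shows swollen, embedded needles and complete methylene blue patterns, she can recalculate a provisional area from the new mean.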